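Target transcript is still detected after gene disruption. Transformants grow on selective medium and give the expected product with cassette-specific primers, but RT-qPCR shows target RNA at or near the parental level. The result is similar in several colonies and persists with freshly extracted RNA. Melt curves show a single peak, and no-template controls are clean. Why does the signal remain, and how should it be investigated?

My first suspicion is that the gene is still intact, because resistance and cassette-specific PCR show only that the cassette is present. Ectopic insertion, a single crossover, persisting plasmid or a second gene copy could all give this result.

Restreak the colonies, amplify both junctions using primers outside the homology arms, and amplify across the locus alongside the parent. A parental band without junction products means targeting failed, so screen more colonies or rebuild with longer arms. One correct junction suggests a single crossover that needs resolving. Both junctions plus a parental band indicate a mixed population or another copy, requiring further purification or targeting.

If the locus is correct, check where the qPCR amplicon lies. Sequence upstream of an insertion can be transcribed normally, and the cassette promoter can drive downstream sequence. Use primers spanning the insertion site or within the deleted region.

Run controls without reverse transcriptase at the same time, since clean no-template controls do not exclude genomic DNA. If they come within about five cycles of the samples, repeat the DNase treatment. Sequencing the amplicon will exclude a paralogue, which can also give one melt peak.

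Should doubt remain, assay the protein or delete the whole coding sequence.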